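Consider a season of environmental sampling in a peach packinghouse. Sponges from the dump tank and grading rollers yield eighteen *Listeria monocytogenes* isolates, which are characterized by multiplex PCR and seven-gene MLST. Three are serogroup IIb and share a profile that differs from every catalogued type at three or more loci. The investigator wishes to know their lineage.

A IIb result arises when the PCR detects ORF2819, a marker usually associated with lineage I. Some lineage III strains also carry it, and that lineage can be common in fruit packinghouses. These novel isolates could therefore belong to either. To decide, join their seven MLST sequences end to end, align them with references from all four lineages, and build a neighbor-joining tree. Accept the lineage with which they clearly group, even against the serogroup, and record the PCR pattern separately. If placement is ambiguous, sequence the genome.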